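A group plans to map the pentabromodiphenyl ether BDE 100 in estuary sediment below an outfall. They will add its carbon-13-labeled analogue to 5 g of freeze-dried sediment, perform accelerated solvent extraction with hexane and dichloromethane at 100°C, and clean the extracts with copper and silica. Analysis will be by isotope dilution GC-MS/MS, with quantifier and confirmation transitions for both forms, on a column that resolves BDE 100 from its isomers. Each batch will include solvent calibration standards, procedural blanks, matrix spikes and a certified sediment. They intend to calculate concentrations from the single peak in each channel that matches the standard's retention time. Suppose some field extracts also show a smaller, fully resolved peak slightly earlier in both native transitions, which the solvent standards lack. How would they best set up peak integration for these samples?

Two matching transitions suggest that the earlier compound is related to BDE 100, but they do not make it BDE 100. Other pentabromodiphenyl ethers share its mass and fragment in much the same way, and sediment below an outfall can contain congeners that the calibration solution lacks. On a column chosen to separate isomers, an additional resolved peak is what I would expect one of them to produce.

Could it nevertheless be part of the BDE 100, split off by a poor injection or altered during preparation? The labeled analogue goes through the same extraction, copper, silica and inlet, and reacts at practically the same rate. Either process should therefore give it a corresponding early peak, whereas the extra signal is described in the native channels. BDE 100 also has no slowly interconverting forms that would separate on this column, and it is stable in these solvents at 100°C. Even if a tenth of both forms were lost, the ratio of their remaining peaks would be unchanged.

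A retention shift caused by dirty extracts is no greater worry, because the label shifts with the analyte and marks its position in every injection. Nor should the neighbor contribute appreciable area, since it is smaller and fully resolved. Contamination and incomplete extraction are separate possibilities, and the blanks, matrix spikes and certified sediment already address them.

Including the extra peak, on the other hand, would create a definite error. If its area were a fifth of the main peak's, summing them would add 20% to the native signal and nothing to the labeled one. Because only some samples contain it, that would distort the pattern on the map as well as the concentrations.

I cannot name the earlier compound from these facts, but I am confident that it should be excluded. I would keep the intended integration, taking only the native peak that coelutes with labeled BDE 100 and meets the usual confirmation ratio, with the window narrow enough to leave the earlier peak outside.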